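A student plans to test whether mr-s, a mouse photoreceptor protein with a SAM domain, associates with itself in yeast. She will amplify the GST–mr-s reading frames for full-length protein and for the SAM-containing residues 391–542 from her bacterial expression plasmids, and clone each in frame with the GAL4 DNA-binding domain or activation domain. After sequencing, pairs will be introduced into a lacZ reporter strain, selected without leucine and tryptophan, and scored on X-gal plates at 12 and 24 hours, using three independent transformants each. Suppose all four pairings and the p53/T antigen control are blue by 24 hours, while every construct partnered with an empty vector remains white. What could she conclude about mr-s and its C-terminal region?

Let's draw what the yeast will actually make. She is amplifying the GST–mr-s reading frames, so each bait is the GAL4 DNA-binding domain, then GST, then mr-s or its fragment. Each prey is the activation domain, then GST, then mr-s or its fragment.

Two-hybrid testing was built around inserts containing just the proteins of interest. We can read blue as binding between those proteins only if nothing else in the two fusions sticks together. Here that assumption fails, because GST forms a stable dimer. Bait GST can pair with prey GST and bring the activation domain to the promoter, whatever is attached. Some subunits will pair with their own kind, but we need only a fraction of mixed dimers to accumulate blue product over 24 hours. This could readily account for all four positives.

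Do our controls catch it? The empty vectors contain no GST, so those pairings stay white whether mr-s binds itself or not. They exclude autoactivation, while p53 with T antigen shows that the reporter works. Sequencing will simply confirm that GST is there and in frame.

We might also ask whether binding in yeast would carry over to mammalian cells. That is a much smaller concern, since SAM domains commonly associate directly, and it only matters once we know that mr-s supplies the contact.

So she cannot conclude that mr-s self-associates or that residues 391–542 mediate it. Both remain plausible, but we would expect this same pattern from GST alone. She should reclone the full-length and 391–542 sequences without GST and repeat the pairings, with a GST-only bait and prey pair to gauge the tag's contribution. If the tag-free pairs turn blue, she can conclude that mr-s self-associates in yeast and that its C-terminal region is sufficient.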